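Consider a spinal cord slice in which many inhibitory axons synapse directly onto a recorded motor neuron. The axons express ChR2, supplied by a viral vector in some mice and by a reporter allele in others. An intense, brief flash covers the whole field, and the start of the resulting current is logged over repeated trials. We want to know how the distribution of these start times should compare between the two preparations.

First split each latency into a repeatable part and a fluctuating part: L = T + e. Here T includes the time to spike threshold, and e is zero-mean transmission noise.

Weaker reporter expression presumably adds a delay c, nearly constant under intense light, so L′ = T + c + e. The mean rises by c, while SD(L′) = SD(e) = SD(L). Predict later onsets with equally low jitter. Scaling jitter with latency would wrongly stretch e.

Constancy is an assumption here, especially near threshold, so check it by comparing per-cell standard deviations from single sweeps.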